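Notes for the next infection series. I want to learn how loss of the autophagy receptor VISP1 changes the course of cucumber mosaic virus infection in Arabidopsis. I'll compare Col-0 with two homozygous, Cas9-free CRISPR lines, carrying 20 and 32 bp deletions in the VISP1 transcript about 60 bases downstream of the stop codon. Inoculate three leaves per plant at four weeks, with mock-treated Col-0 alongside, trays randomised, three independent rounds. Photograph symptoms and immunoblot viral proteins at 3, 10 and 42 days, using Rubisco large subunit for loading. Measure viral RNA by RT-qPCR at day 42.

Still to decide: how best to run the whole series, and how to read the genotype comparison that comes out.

Both deletions lie downstream of the stop codon, in the 3′ UTR, so both lines still encode full-length VISP1. A UTR deletion can alter transcript stability or translation, but expression could fall, rise or, quite likely, barely change. These cannot be treated as knockouts. Infection will probably resemble Col-0, which would say nothing about losing VISP1, and any difference could not yet be assigned to its loss.

Hold the series and check the deletion coordinates against the annotated reading frame. If they are right, make two independent lines with early frameshifts or the coding region removed, and confirm them by sequencing. The existing lines are only useful as knockdowns if VISP1 protein proves substantially reduced.

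Then run the planned schedule, adding mocks for each genotype and a complemented line. Sample inoculated leaves at day 3 and systemic leaves later, score blind, and treat round as a block. More virus in both nulls, reversed by complementation, would mean VISP1 restricts infection, while less would mean it favours infection. Read each time point separately, since early accumulation and late recovery may differ.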